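A metabolite analyst naturally assumes that signals below the software's default intensity floor are noise. On some instruments, they include real companion ions needed to work out a compound's mass. The main ions mostly survive, so detection looks healthy while mass assignment fails.

A cytometrist may similarly assume that every Thetis cell, a type of immune cell, displays its defining marker. In young mice, many members of one subset are too dim to pass. Each worker has mistaken a feature of conspicuous examples for a condition of being real.

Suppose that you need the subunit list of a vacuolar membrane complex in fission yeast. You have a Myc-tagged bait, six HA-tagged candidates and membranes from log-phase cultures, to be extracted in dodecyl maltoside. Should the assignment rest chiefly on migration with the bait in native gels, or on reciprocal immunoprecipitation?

Either test, made absolute, would lose the members that respond poorly to it. Reciprocity acts like the intensity floor, removing subunits that precipitate only one way, as some do in trypanosomes for untested reasons. A native band is like the cell marker, since a real subunit can lack one if detergent strips it off. Both errors shrink the list. Labs disagree about how readily these losses occur, so check each new complex.

1. Lead with native gels, provided the bait complex stays assembled.
2. Run untagged cells for each antibody. Anti-HA alone can yield a large, convincing band.
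3. Try both pull-down directions, and accept reproducible co-migration with specific recovery in either. Reverse failure is no veto, and co-migration alone is provisional.
4. For absent bands, blot bait and candidate across decreasing detergent concentrations before downgrading the candidate. Tag the other terminus only if the band stays absent.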